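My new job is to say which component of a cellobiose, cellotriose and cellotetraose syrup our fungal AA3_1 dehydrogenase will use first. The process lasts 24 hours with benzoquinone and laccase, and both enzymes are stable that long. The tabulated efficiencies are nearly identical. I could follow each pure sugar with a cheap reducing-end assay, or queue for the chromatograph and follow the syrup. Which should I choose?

Enzyme decay can be dismissed, given that both last the run. The real difference is that the cheap route removes the rivals from a question about rivalry. Anything that happens only when substrates are together will be invisible, however realistic the incubation time.

I could get three overlapping curves and declare a tie, while the syrup loses cellotetraose first. An AA3_1 enzyme can behave in just that way, though the evidence is narrow and there's no established explanation.

I'll join the queue, because neither matching constants nor matching separate curves guarantee equal use in a mixture. I'll run triplicates under process conditions, retaining the pure sugars as controls at equal enzyme per reducing end. At 1, 3, 7 and 24 hours I'll quantify each sugar and its acid. Provided each pair's sum holds steady, so that hydrolysis isn't fooling me, I'll rank them from the partly converted samples.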